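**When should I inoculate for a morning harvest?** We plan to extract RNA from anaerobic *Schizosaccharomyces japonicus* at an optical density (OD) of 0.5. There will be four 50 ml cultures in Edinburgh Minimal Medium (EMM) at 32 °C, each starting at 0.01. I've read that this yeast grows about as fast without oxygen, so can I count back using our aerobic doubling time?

**Best answer:** Your timetable borrows a result from somebody else's setup. Where laboratories disagree about a result and nobody knows why, you can't tell from the methods whether it will transfer.

Here the borrowed result is anaerobic growth in EMM. It can approach aerobic rates at 37 °C without added sterols, but failure has also been reported, though without supporting data. You could arrive to find too few cells to extract.

Pilot EMM in your chamber at 32 °C. From an aerobic overnight culture at 30 °C, grow a preculture in the same medium, purged of oxygen, to the end of exponential phase. Inoculate the test flasks from that, since lipids made in air can support a few misleading divisions. Treat yeast extract with supplements (YES) likewise as a positive control, and run both media in air too. If only anaerobic EMM fails, use YES.

In whichever medium you adopt, measure the lag, confirm that OD 0.5 is still exponential, and fit ln(OD) against time for the slope μ. Then count back from your harvest by lag + ln(0.5/0.01)/μ.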